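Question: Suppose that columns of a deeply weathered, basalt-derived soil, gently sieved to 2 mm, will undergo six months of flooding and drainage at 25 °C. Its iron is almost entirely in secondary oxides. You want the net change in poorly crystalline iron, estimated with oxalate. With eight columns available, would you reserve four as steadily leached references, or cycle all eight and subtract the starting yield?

Model answer: Subtraction misleads when the reference has extra activity, as when an inactivated blocker of nerve signalling, possibly still weakly active, masks the real blocker's effect on fly neurons. Freshly crushed basalt can likewise out-yield weathered basalt, probably because broken primary minerals dissolve in the extractant, giving negative estimates of secondary formation.

That requires primary material to contribute appreciably. This soil is unground and secondary oxides dominate its iron, so its starting yield represents the very pool of interest.

I would cycle all eight, extract initial and final soil identically, and subtract. I would report the mean change in oxalate-extractable iron with its confidence interval.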